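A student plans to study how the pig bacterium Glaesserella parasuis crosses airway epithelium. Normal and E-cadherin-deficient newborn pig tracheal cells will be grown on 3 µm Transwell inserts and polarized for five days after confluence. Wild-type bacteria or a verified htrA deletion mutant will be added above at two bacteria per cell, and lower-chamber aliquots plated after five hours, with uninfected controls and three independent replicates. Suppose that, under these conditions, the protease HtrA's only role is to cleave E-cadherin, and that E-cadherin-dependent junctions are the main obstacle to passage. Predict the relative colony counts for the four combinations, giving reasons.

If this experiment misled you despite sterile uninfected wells and a verified deletion, I would look first at the step between crossing and plating. Colonies reflect multiplication as well as passage, so a slow-growing mutant could appear to cross poorly. HtrA proteins often help bacteria tolerate stress, which makes that a fair thought. However, even with a roughly one-hour doubling time, growth 20% slower would give only about a twofold difference over five hours. A tenfold gap would require losing more than three of those five doublings. Your premise that HtrA only cleaves E-cadherin excludes such a defect, and the deficient monolayers would expose one, because the mutant would fall short there too.

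The other unseen step is barrier formation, since sterile wells don't demonstrate a sealed monolayer. Large gaps would let both strains through and flatten the comparison. That is unlikely to dominate five days after confluence, and a resistance reading before infection would confirm it.

I would therefore expect the lowest counts from the mutant on normal cells, where the junctions remain intact. Wild type on normal cells should give clearly more, because HtrA opens those junctions. Both strains on E-cadherin-deficient cells should give high, roughly equal counts, because the obstacle is already gone and HtrA has nothing further to contribute. Those two should match or, more likely, exceed wild type on normal cells, where cleavage takes time and may be incomplete. The informative result is that the wild type's advantage disappears when E-cadherin is absent.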